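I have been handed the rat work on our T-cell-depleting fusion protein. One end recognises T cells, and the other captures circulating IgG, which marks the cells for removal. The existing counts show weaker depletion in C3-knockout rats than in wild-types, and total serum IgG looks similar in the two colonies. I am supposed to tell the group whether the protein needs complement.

Each rat supplies half of the active complex, so equal injections may not be equal treatments. Growing up without C3 could have changed the antibody pool. Similar totals do not reassure me, because subclasses can differ enough to account for the whole gap.

I need to give both genotypes one batch of polyclonal IgG before dosing. I will cross genotype, protein or vehicle, and added IgG or none, keeping the four supplemented groups if rats are scarce. The IgG dose and harvest time need a pilot, since mouse conditions may not carry over.

I will measure subclasses in a pre-bleed, confirm serum IgG at harvest, and check that IgG alone removes no cells. Within each genotype and IgG condition, depletion is 1 − (treated count / mean vehicle count). The genotype gap gets a confidence interval.

If the gap closes, I will write that C3 is not required under these conditions, and try a submaximal dose in case extra IgG hides a modest contribution. If it survives, a direct role is more plausible, and I will check it by acutely depleting complement in wild-types.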